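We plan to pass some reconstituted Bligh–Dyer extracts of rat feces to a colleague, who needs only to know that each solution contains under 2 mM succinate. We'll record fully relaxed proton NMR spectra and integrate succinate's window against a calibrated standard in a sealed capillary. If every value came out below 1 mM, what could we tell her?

Many would worry about the standard binding to protein, but yours is sealed away from the sample. There remains the fact that a window counts every signal inside it, much as tumor imaging can count the glow of unactivated probe as enzyme activity.

Such extracts can indeed carry broad background at 1–5 ppm beneath sharp peaks, and actual concentrations would call for ultrafiltration or local-minimum subtraction tuned to filtered aliquots. But that background adds area, so it misleads only where an overestimate changes the decision. Your colleague wants a ceiling, and removing the surplus would put you further beneath it. Integrate as planned, report the values as upper limits, and tell her that the solutions qualify.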